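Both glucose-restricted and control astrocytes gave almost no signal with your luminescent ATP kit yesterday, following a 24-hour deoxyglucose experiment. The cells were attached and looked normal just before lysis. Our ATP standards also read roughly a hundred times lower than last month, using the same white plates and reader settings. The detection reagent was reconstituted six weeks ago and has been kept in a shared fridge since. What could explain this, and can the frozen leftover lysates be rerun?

The detection reagent has most likely lost activity after six weeks in the fridge. The standards fell too, so the problem is in the assay.

1. Test freshly reconstituted and old reagent side by side with fresh ATP standards. If only the fresh reagent works, discard the old and freeze single-use aliquots, protected from light.

2. If both work, yesterday's run probably had a preparation or dispensing error.

3. If neither works, try another reader and send us the lot number.

The lysates can be rerun if they were frozen promptly, ideally at −80 °C, in a buffer that inactivates ATPases. Once the standards recover, thaw them on ice and assay immediately against standards in the same buffer. If they already contain detection reagent or sat warm, repeat the experiment.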